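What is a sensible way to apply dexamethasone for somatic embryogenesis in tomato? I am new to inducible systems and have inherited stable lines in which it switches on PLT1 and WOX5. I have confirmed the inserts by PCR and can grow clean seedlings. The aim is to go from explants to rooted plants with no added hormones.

Most people would start by mixing 10 µM dexamethasone into the agar. Within a month the tissue is covered in globular structures, but they fail to form cotyledons. Treat just one spot and you get a smaller crop of embryos that can grow into plants.

1. Form beads by dripping sterile 1.6% alginate, 10 µl at a time, into plenty of 1% calcium chloride.
2. Give them more than an hour in liquid Murashige and Skoog medium (with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8).
3. Load them in fresh medium containing 10 µM dexamethasone. Try two hours, as the timing is not established.
4. Rest a bead on the upper side of each young cotyledon or first leaf. Keep the agar free of dexamethasone and hormones.
5. Check from week four, and grow cotyledonary embryos on without inducer. Shoots take around eleven weeks altogether.

The benefit has not been quantified and might simply reflect a lower dose. Check rooted plants per explant against solvent-only beads and dexamethasone agar.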